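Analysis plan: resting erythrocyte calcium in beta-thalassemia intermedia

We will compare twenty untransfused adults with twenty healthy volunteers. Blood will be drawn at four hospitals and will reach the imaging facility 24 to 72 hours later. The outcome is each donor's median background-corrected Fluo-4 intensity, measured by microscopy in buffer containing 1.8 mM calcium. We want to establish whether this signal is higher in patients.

The comparison depends chiefly on the condition in which cells arrive. In heparin or EDTA at room temperature, they lose ATP and become leaky to calcium, so transit could be mistaken for disease. We will therefore keep them fed and cold, accepting chelation because it barely alters the baseline in calcium-containing buffer.

1. Sites will fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the nominal volume. Plain citrate is unacceptable because it provides neither glucose nor adenine.
2. Whole blood will be refrigerated immediately and dispatched promptly at about 4°C, with padding between tubes and cold packs to prevent freezing.
3. Every box will carry healthy blood collected and handled in the same way.
4. Washing and loading buffers will contain glucose and calcium. Because returning calcium can briefly overload cells, a preliminary time course will set one equilibration time, on the plateau, for all samples.
5. We will report percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Lysis of fragile cells could remove the very population we seek.
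6. Before enrollment, patient and control blood will be assayed fresh and after 24, 48 and 72 hours of cold storage with intermittent shaking. Each reading will be divided by the same donor's fresh value. A delay will be allowed only if that ratio's departure from 1 is small beside the anticipated group difference.

The pilot is essential because support for this handling is thin, findings vary across laboratories, and thalassemic cells may deteriorate faster than healthy ones. If it reveals instability, we will measure locally or invite participants to the facility.

Groups will be compared in relative fluorescence, without conversion to concentrations. Indices and smears will use a separate chilled EDTA tube. CPDA samples will not be used for native plasma sodium or ionized calcium, and any reduced glutathione assay will be done fresh.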